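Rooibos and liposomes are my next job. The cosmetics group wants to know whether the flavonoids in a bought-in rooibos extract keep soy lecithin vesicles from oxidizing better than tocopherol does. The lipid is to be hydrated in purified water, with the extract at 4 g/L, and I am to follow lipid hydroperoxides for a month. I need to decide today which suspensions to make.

Each hydroperoxide reading will reflect both the antioxidant and the water around the vesicles, and an extract brings everything in the powder into that water. A commercial green tea extract pulls the water in milk-free margarine down by well over three pH units, far beyond what its catechins could manage. I can't borrow that figure for rooibos, but neither can I infer neutrality from the word "flavonoids". My lot's pH is unknown until I measure it.

That matters because trace iron and copper generally dissolve better in acid. With nothing buffering these suspensions, I could be ranking two pH values along with two antioxidants.

So I'll read the specification, make up 4 g/L in our purified water, and put a calibrated electrode in that and in the water alone. I'll read the finished rooibos suspension too, and use it as my target.

I'm planning four suspensions: rooibos, an untouched blank, a blank brought to the target pH, and tocopherol brought to the target pH. The group's answer will come from comparing the first with the last.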